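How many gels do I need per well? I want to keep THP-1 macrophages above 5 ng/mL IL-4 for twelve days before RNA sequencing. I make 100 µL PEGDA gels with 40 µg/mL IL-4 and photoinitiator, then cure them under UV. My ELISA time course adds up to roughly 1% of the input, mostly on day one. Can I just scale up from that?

Normally you would divide the required dose by output per gel, but that treats your gels as working reservoirs. The missing 99% was probably damaged or anchored by radicals during curing, so extra gels are unlikely to cover day twelve. You can check by assaying IL-4 illuminated with and without initiator.

Remake them without cytokine, using 10% 4 kDa PEGDA and 5% sulfopropyl acrylate potassium salt. Its fixed negative charges stretch IL-4 release over weeks. Give the cured gels a five-day PBS wash, sterilise, rinse three times, and leave each in 0.5 mL of 2 µg/mL IL-4 for a day at 37 °C.

Now repeat the time course with your actual medium volume and feeding schedule. One gel may suffice, but judge by the weakest interval. If it misses 5 ng/mL, raise the loading concentration and remeasure. Before sequencing, compare CCL18 and CCL22 induction by late samples, matched fresh cytokine and empty-gel medium. Support for this approach comes from cells fed collected medium, so pilot direct coculture separately.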